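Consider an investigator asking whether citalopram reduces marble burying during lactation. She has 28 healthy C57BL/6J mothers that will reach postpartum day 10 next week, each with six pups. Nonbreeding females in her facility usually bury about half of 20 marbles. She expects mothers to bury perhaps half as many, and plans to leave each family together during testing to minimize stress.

The decisive choice is where the pups are. With her litter present, a dam buries about one marble, far below the investigator's guess, and even an effective drug has no room to act. Changing cages leaves this floor in place, whereas removing the litter lifts the count.

Keep the pups warm in a separate room where their calls cannot reach the mother. Acclimate her on 5 cm of sawdust for 30 minutes, present 20 marbles for 20 minutes, and score those at least two-thirds covered. Standardize separation time. Pilot untreated dams with and without pups to estimate the available decrease, then allow about 16 × (SD / expected difference)² dams per group for 80% power.

Citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing, can return separated dams nearly to the floor while leaving nulliparous females unaffected. Doses must therefore be chosen in mothers. The evidence comes from one laboratory and strain, so verify the vehicle baseline, check for sedation, and report the result as burying during pup separation.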